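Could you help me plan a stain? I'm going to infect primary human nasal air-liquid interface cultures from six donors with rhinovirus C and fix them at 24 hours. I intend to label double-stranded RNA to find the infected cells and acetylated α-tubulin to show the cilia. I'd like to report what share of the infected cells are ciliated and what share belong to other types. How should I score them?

Add a FOXJ1 stain to assign lineage, and record cilia separately. In human tracheobronchial cultures, rhinovirus C replicates mainly in FOXJ1-positive cells, only some of which carry an apical tubulin tuft, so tuft scoring undercounts the ciliated lineage. That comes from images rather than counts, and labs' results differ. For nasal cultures at 24 hours, assume neither that tufts persist nor that they disappear. Check by scoring both markers in the same infected cells, alongside matched mocks. Unless many tufted cells lack FOXJ1, which calls for another lineage marker, report the FOXJ1-positive share as your answer.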